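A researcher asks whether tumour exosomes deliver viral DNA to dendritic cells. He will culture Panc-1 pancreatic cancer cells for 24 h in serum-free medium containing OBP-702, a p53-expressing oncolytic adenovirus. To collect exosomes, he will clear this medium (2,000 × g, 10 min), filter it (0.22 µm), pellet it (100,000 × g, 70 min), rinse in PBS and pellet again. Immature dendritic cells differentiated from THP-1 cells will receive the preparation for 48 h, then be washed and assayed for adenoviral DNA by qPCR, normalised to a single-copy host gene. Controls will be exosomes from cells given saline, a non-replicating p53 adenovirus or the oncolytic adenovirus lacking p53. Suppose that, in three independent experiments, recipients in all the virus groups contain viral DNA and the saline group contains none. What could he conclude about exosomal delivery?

If I imagine that he reports exosomal delivery and turns out to be wrong, where could the error have entered? The negative saline group argues against general PCR contamination, so I work backwards to what the dendritic cells received. That pellet came from the very medium to which he added virus.

Adenovirus particles are about 90 nm across. They stay suspended at 2,000 × g, pass through a 0.22 µm filter and, being denser than exosomes, pellet efficiently at 100,000 × g. Rinsing and spinning again simply collects them again. Leftover inoculum, plus any progeny released within 24 hours, will therefore accompany the exosomes. Those virions can enter or stick to the recipient cells, and qPCR cannot tell how their DNA arrived.

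Would there be enough to matter? Only a tiny fraction of a typical inoculum is needed for a positive qPCR, and this procedure concentrates virus. Dendritic cells often have little of the main adenovirus receptor, but 48 hours allows ample uptake through integrins and ordinary engulfment. I consider carry-over nearly certain and sufficient to explain the result. None of the controls exposes it, because the saline group lacks virions and every virus group contains them. Even the positive non-replicating group is just what leftover inoculum would produce.

He could conclude that the pelleted material transfers adenoviral DNA to the cells, but he could not attribute this to exosomes. I would wash away the inoculum before collection, then separate vesicles from virions on an iodixanol gradient or by CD63 or CD81 immunocapture, since progeny virus may remain. I would also process virus in cell-free medium, and virus mixed with saline-group exosomes, identically. Delivery that follows the purified vesicles, falls when they are depleted and survives an antibody treatment that blocks transfer in the mixed control would support exosomal transport.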